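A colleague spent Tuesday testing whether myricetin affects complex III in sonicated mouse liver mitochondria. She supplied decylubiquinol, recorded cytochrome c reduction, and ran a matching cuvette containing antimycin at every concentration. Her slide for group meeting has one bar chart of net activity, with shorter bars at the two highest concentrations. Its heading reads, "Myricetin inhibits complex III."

The chart cannot yet support that heading. Myricetin is redox-active and may speed up antimycin-insensitive electron transfer, shrinking net activity while the total stays put. Matching the blanks does not settle this, because background can differ between working and blocked enzyme.

She should plot total, insensitive and net rates together in absolute units, with confidence intervals on changes from vehicle. A falling total over stable background supports inhibition. A steady total over climbing background suggests interference. Oxygen consumption would then help show whether catalysis is affected at all.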